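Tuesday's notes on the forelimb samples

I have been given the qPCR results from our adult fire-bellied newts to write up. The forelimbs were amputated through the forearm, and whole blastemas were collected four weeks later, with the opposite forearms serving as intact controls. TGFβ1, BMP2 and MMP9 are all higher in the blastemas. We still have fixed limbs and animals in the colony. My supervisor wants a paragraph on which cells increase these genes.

Above all, I need to see whether these transcripts lie inside blood vessels. Newt erythrocytes are nucleated, express growth factors and metalloproteases, and pile up in adult blastema vessels. Extra blood could produce our result without any resident cell increasing anything.

I'll section the four-week limbs for in situ hybridization, marking vessel walls and identifying red cells explicitly, since they also take up nuclear stain. Negative controls will show their autofluorescence.

Meanwhile, I'll put whole blood on a plate with both tissues. A positive result could still mean leukocytes, so I would then wash the cells on a 15 µm mesh and spin the retained fraction through 30% Ficoll at 100 g for 20 minutes. After checking purity by microscope, I'll assay that fraction with and without reverse transcriptase, because those nuclei contain genomic DNA.

I shouldn't assume the answer, as other groups' findings are mixed and our animals need their own check. For now my paragraph will say, "These transcripts are enriched in whole blastemas and may derive from resident cells, accumulated erythrocytes, or both."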